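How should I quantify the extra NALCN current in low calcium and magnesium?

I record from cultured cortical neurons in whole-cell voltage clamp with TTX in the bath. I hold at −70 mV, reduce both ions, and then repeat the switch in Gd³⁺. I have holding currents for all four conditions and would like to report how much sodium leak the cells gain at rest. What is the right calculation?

Best answer: Subtracting at −70 mV can undercount NALCN, because low divalents may also recruit an opposing outward current that Gd³⁺ blocks. Record steps from −100 to −50 mV and calculate D(V), the low-minus-normal current without Gd³⁺ minus that with Gd³⁺. Reversal well below 0 mV signals contamination. If D(V)/V plateaus near −100 mV, estimate the resting gain as 0.7 × D(−100); otherwise it remains unresolved. This is rough and no upper bound. It assumes constant conductance, yet NALCN in cell lines can lose conductance with hyperpolarization, which would make your estimate too low.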